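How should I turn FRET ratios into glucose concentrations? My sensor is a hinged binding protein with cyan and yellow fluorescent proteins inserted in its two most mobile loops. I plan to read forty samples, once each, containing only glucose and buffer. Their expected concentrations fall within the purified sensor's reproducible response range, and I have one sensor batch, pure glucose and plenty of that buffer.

**Best answer:** Bleaching is the usual worry, but a single read per well gives it little opportunity.

More interesting are the bulky additions on moving parts. Such loads can hinder a protein, which is probably why double loop insertions can yield fewer working sensors than terminal fusions. Yours may well close less fully than its parent.

That would matter if you were choosing an architecture or measuring native affinity. But your sensor already responds over the range you need, and any handicap applies equally to standards and samples.

Use an ordinary standard curve. Put a blank and about eight glucose standards on the sample plate, keeping buffer and sensor concentration identical. Fit ratio against concentration, and interpolate the unknowns.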